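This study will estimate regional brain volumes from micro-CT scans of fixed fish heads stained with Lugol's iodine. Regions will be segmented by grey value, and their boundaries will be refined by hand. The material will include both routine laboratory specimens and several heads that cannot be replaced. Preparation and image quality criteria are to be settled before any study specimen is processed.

Checking around bone and teeth alone would overlook the lenses, which stain intensely and can produce artefacts. Because support for this is limited to informal observations in goldfish and bamboo sharks, we will test an expendable head first. It will be stained and scanned intact, then rescanned immediately after lens removal with identical settings. If the target regions are unchanged, all eyes will stay intact. If streaks or distortions there disappear, we will remove both lenses from every dissectible specimen before staining, retain the eye cups, and flag the affected regions in heads that must remain whole.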